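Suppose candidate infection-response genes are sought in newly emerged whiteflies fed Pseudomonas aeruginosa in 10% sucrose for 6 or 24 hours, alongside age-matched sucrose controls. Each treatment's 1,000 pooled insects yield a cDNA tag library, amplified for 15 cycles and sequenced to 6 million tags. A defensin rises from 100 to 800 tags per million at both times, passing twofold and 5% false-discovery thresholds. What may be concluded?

If I imagine this defensin failing in follow-up, the first place I would look is the single library per treatment. Could counting or amplification have invented the rise? At 6 million tags, I am comparing about 600 with 4,800 counts, whose sampling errors are roughly 4% and 1.5%. That is nowhere near eightfold. Fifteen PCR cycles can favour some sequences, but the same tag carries much the same bias in every library. A shift in library composition would need most of the other RNA to disappear to produce this ratio, and would lift nearly all unchanged genes with it.

The step that the false-discovery threshold cannot see is variation between feeding cages, because without replicate pools it mainly tests counting noise. Pooling 1,000 insects averages out individuals, but not a shared accident such as a contaminated feeder. Such an accident would need to shift this gene eightfold, in the same direction, in both the 6-hour and 24-hour comparisons. The two times are not true replicates and may share an insect batch, but age-matched controls account for maturation and common handling. I find that explanation possible but much less likely than an antimicrobial peptide responding to bacteria.

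I also wonder whether the bacteria reduced feeding, since nutritional stress can raise antimicrobial peptide expression in insects. That would require a marked loss of intake and a large response already at 6 hours, then no further rise by 24. Nothing given points to it, and bacterial recognition is the simpler explanation.

I would conclude that this defensin transcript is about eight times more abundant in the bacteria-fed pools at both times and is a strong candidate infection-response gene, which is what the screen set out to find. I would take it to quantitative PCR in independent pools to establish the reproducible size of the induction. The counts do not yet show that it protects the insect or responds specifically to Pseudomonas.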